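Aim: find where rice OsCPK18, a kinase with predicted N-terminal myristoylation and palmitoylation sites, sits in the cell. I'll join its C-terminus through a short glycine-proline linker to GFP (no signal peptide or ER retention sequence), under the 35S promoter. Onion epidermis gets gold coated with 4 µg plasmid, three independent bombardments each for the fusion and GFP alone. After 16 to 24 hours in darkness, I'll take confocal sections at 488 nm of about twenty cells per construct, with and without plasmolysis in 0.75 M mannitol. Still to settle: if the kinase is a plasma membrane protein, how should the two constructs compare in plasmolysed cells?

I picture the kinase emerging from the ribosome. Its first methionine is removed, the exposed glycine is myristoylated, and palmitoylation then secures it at a membrane. Onion cells have this machinery, and 16 to 24 hours allows both targeting and GFP maturation.

Could GFP dictate the destination instead? It would have to mask the anchor or supply a competing signal. Here it sits at the opposite end and has no targeting sequence, so neither is likely, and GFP alone reveals its own distribution. Strong 35S expression may leave some fusion soluble, but that should mainly blur the brightest cells.

In mannitol, the vacuole loses water within minutes and the protoplast pulls away from the wall. The lipid anchor stays in the retreating membrane. Free GFP retreats too, in a thin layer of cytoplasm that can resemble a membrane outline. Retraction alone therefore only excludes the wall, so I would also look at the nucleus and thicker pockets of cytoplasm.

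If the kinase is at the plasma membrane, I expect a thin, sharp outline around the shrunken protoplast, often with fine Hechtian strands reaching to the wall, and little internal signal. GFP alone should fill the nucleus, cytoplasmic pockets and transvacuolar strands, with a less even rim. Hechtian strands can contain a little soluble GFP, so they are only supporting evidence. Neither construct should label the wall itself or fill the gap beneath it.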